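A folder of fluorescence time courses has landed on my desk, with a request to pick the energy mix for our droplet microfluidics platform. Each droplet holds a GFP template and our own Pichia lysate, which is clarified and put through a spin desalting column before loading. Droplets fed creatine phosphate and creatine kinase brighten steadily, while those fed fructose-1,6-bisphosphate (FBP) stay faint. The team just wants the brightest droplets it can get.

Declaring creatine phosphate the winner could blame FBP for the column's effect. FBP needs the lysate's glycolysis, and every droplet contains lysate probably depleted of that pathway's small molecules. I'll remake it, leave half without desalting, and compare both fuels in both halves with the same GFP template. In crude Pichia lysate, FBP can pull ahead about twofold, though the evidence is slim enough that my droplets must decide. Topping up NAD and phosphate seems to be no substitute, and extra NAD can hurt yield in crude lysate.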